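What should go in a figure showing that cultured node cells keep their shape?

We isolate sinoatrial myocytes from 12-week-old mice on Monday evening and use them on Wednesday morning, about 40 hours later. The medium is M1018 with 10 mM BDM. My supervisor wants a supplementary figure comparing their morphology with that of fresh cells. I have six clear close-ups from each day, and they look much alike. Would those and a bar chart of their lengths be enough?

No, because a few cells keep their fresh appearance even in a deteriorating dish. Across whole fields, expect 40 hours in BDM to leave shorter cells and fewer spindles, just as medium alone does.

I would switch to 20 µM (S)-nitro-blebbistatin, which protects both features. Regular blebbistatin at roughly 6.5 µM protects length, with a small loss of spindles and autofluorescence that hampers FRET. The evidence is limited and other groups' experience is mixed, so make your figure a test of this.

1. Divide every isolation four ways, among BDM, the two blebbistatins and no supplement.
2. Seed onto laminin with 10% serum and the assigned drug. Give the cells four hours at 37°C, then replace the medium with a serum-free version containing that drug and any vector.
3. Capture wide fields at randomly chosen positions at 0 and 40 hours. This matters most, since choosing attractive cells conceals the change.
4. Compute spindle percentage as 100 × elongated cells / all cells, keeping round cells in the denominator. Note the total per field to reveal detachment.
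5. Trace each cell's midline for length, and say in the legend whether round cells were included. Show this beside spindle percentage, because spindles can become scarce while staying long.
6. Start with about three isolations. Use the decline and its variability to set a sample size able to detect a drop in BDM. Begin both plot axes at zero.

If you also want to claim normal function, wash out the drug and compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells. Add isoproterenol dose responses if you have a transgenic cAMP reporter. Expect similar values after (S)-nitro-blebbistatin, but avoid claiming strict equivalence or anything past 40 hours.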